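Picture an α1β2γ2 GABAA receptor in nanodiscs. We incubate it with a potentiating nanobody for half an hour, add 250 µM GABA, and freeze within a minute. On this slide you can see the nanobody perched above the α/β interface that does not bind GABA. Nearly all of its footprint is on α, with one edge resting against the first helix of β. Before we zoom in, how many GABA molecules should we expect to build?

Two is the natural answer, because GABA is plentiful and nothing covers the entrances. But follow that β subunit around to its opposite face. There it carries loop C, the lid of a GABA pocket. A potentiator favors the shape with the lid down, and a nudge at the helix can apparently tilt the whole subunit into it. We gave that nudge before there was any GABA in the tube. So be ready for just one ligand, at the β subunit the nanobody leaves alone.

How do you check? Refine without symmetry, adjust the contour until GABA is strong at the untouched site, and move to the other pocket without changing it. Make sure the side chains there are just as clear. Do not let a good backbone overlay persuade you, because a closed empty pocket can overlay beautifully on a full one.

The support for this idea is still narrow, and faint occupancy can escape detection. So make the sample again with GABA first. If the missing ligand returns, you have evidence that it had been locked out.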